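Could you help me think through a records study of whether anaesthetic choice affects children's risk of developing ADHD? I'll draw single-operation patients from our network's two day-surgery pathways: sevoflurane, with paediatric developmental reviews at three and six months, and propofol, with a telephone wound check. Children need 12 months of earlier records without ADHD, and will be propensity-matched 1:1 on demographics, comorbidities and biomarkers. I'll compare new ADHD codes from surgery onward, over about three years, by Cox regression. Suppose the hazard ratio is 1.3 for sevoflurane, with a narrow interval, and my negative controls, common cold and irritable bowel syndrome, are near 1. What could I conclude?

An ADHD code appears only after someone notices symptoms and arranges an assessment, so records measure recognition as well as disease. Many children go undiagnosed for years, and twelve code-free months will not exclude them. Your sevoflurane group gets two developmental reviews that could start a referral, while the propofol group gets a call about the wound.

That difference is enough to matter. As a rough illustration, if 3% would ordinarily be diagnosed over three years, the reviews need only find one extra child per hundred to give a ratio near 1.3. Matching cannot remove this, because follow-up is tied to the anaesthetic, and a narrow interval only indicates precision. Your negative controls would miss it because developmental reviews do not look for colds or bowel symptoms.

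You could therefore conclude that the sevoflurane pathway yields more ADHD diagnoses, but you could not attribute them to the drug. For that, compare children with the same follow-up, or screen both groups identically. Excluding the first year is a useful check, although slow referrals can carry the bias beyond it.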